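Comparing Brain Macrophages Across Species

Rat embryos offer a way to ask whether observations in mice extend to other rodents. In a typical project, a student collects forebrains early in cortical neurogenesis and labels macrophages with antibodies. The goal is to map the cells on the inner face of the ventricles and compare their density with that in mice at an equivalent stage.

The customary choice is to stain cryosections on slides, but macrophages perched on the ventricular lining can come loose, leaving low counts and false positions. Instead, embed the unopened brain in agarose and cut vibratome slices about 500 µm thick. Most importantly, cover each slice with fresh agarose straight away, securing the newly exposed cells. Set it under a coverslip, lift the glass, and immunostain through the gel. Count by confocal microscopy away from the cut faces. Support is limited and comes from mice, so inspect rat pilot slices for clumps and stripped patches.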